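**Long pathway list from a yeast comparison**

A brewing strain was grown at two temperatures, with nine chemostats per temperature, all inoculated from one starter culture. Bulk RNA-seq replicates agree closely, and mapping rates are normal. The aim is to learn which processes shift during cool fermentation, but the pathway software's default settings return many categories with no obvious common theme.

**Likely cause:** With near-identical cultures, abundant changed genes get huge signal-to-noise scores. Sample permutation in gene-set enrichment analysis (GSEA) removes these from the null, so their sets appear enriched even with ample replication.

**Diagnosis:** Obtain edgeR dispersions, then plot score spread against mean normalized count. Low dispersion with widening that continues beyond a few tens of reads indicates bias.

**Remedy:** Submit all expressed genes, ordered by signed score, to preranked GSEA using the classic statistic and gene-set permutation. Correlated genes can still inflate significance, so verify important categories with camera.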